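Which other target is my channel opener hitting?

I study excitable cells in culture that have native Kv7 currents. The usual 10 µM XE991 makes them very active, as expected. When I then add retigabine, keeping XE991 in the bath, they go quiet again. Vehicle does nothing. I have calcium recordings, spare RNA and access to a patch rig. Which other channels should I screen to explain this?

Best answer: Before screening anything, find out how much Kv7 current survives your XE991. Its IC50 is about 1–5 µM for Kv7.1–7.4 but around 60 µM for Kv7.5. Your dose can leave roughly half the current through Kv7.5-containing channels. Losing half can excite a cell strongly, yet retigabine can enlarge the remainder beyond the starting level.

1. Run quantitative PCR on that RNA to find the dominant subunits. Support it with immunostaining, but do not rank subunits by the brightness of different antibodies.

2. Estimate the unblocked fraction as u = 1/(1 + concentration/IC50). Use measured inhibition if you have it, because the equation leaves nearly nine tenths of Kv7.5 current at your dose, whereas three fifths is more realistic.

3. Multiply u by retigabine's fold enhancement at the voltage that matters in your cells. As a rough guide, a product near or above one predicts reversal through Kv7 itself.

4. Test this by voltage clamp, which is the most informative step. Record current in vehicle (Iv), XE991 (Ix) and both drugs (Ir). Recovery is (Ir − Ix)/(Iv − Ix), and one means full rescue. Include Kv7.4, which should be strongly blocked and barely recover. If you transfect Kv7.5, it may need Kv7.3 to express well.

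5. Record voltage alongside calcium in intact cells. Rescue should repolarize them as activity stops, and it should weaken as you deepen the block.

If retigabine still works after you have verified near-complete block, look at other targets, such as calcium channels. Rescue is also a poor explanation where sensitive subunits dominate, and it cannot occur through Kv7.1, which retigabine does not activate.

Results differ between labs, so check this in your preparation. Rescue in transfected channels makes the explanation likely for native cells without excluding additional actions.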